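## Larvae can feed without a membrane

Larvae of at least one soft tick species engorge and go on to moult after overnight immersion in blood, allowing a colony to run without live hosts. Expect larval mortality below one in ten on average. Bench experience is that these larvae feed poorly through membranes, so using membranes for every stage risks stalling the colony at its first meal.

Immersion is the best bet, although it is workable rather than proven better. This is not a like-for-like comparison, since feeding time, temperature and tick stock could also explain the difference. Larvae may be too small to feed through a membrane, but unsuitable film or missing attachment cues are also possible. Immersion bypasses all three.

## Feeding larvae

Hold larvae in darkness at 25°C and 80% relative humidity until 14–32 days after hatching. Use heparinized bovine blood that is at most one week old and PCR-negative for *Borrelia*.

Place five larvae in 100 µL of blood in a 1.5 mL conical tube. Leave it overnight in a 35°C water bath, recording the hours. Remove the blood, wash the larvae three times with phosphate-buffered saline, and dry them on tissue.

Return engorged larvae to holding conditions in individual tubes, with two lid holes covered from inside by breathable tape. Offer unfed larvae another meal a week later.

Count engorgement, deaths and moults per larva exposed, because survival is not yield. Pilot a few tubes to estimate how many larvae you need.

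## Feeding later stages

Feed nymphs and adults through Parafilm, with five ticks of one stage over 1.5 mL of blood at 37°C for an hour. Coat the tick-facing surface with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, first evaporating the solvent fully in a fume hood. Keep the hair source constant as a precaution. For first-stage nymphs, perforate the film with a 23-gauge needle. These settings work, but may not be optimal. Allow roughly 8–18 months per generation.

## How far it holds

Immersion sustains successive generations of *Ornithodoros tholozani* from one source population. Check before relying on it with other species, younger larvae, larger groups or shorter immersions. Keep your usual method where larvae already feed well through membranes or moult without feeding.

If you rear another species, split one larval batch between immersion, intact Parafilm and perforated Parafilm, using the same blood, temperature and overnight duration. Choose whichever yields the most nymphs per larva exposed, or the easiest if yields match.

By default, immerse larvae overnight and use membranes from the first nymphal stage onward.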